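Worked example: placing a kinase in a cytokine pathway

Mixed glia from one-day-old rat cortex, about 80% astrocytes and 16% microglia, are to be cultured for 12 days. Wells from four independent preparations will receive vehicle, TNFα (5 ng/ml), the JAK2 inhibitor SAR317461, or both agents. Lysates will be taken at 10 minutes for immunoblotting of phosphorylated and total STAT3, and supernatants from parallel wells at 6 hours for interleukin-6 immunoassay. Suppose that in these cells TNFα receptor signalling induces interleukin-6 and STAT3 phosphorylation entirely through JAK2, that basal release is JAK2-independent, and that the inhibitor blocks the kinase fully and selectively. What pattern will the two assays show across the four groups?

Let's draw TNFα leading to JAK2, with arrows onward to phospho-STAT3 and interleukin-6, and a separate arrow for basal release. Then we ask whether anything we add can bypass that scheme.

Could TNFα injure the cells and make them leak interleukin-6? We are using 5 ng/ml, an ordinary stimulating dose that primary glia generally tolerate well for six hours. Interleukin-6 is also made on demand with little stored, so even appreciable lysis would release little. Injury is unlikely to shape the result.

What else comes with the cytokine? Our microglia would respond to endotoxin through a route that need not involve JAK2. But at a typical specification below 1 EU per microgram, we add less than 0.005 EU/ml, roughly half a picogram per millilitre. With a clean carrier protein, that is too little to rival the TNFα response.

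Then we have the solvent and the handling. DMSO at around 0.1% should do little, whereas fresh serum or a medium change can briefly activate STAT3. That would need to approach the TNFα signal to obscure it, which is unlikely with small additions matched across wells. We would add the inhibitor beforehand, as usual, so that the block is in place for the ten-minute sample.

So we expect the straightforward pattern. Vehicle gives low phospho-STAT3 and basal interleukin-6. TNFα raises phospho-STAT3 at ten minutes and interleukin-6 at six hours. Inhibitor alone leaves interleukin-6 at its basal level, with phospho-STAT3 at baseline, or lower if resting phosphorylation depends on JAK2. Both agents together look like inhibitor alone, so the induced rises disappear but interleukin-6 does not fall to zero. Total STAT3 stays the same in all four groups. This places JAK2 upstream of both responses, although it does not show that STAT3 itself drives the interleukin-6.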